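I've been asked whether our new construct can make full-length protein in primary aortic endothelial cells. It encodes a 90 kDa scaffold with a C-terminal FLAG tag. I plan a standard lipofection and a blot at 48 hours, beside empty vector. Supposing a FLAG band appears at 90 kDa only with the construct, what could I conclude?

I'll be loading cells with something foreign and then asking them to work, and cells that detect an intruder often cut production. These ones probably sense plasmid DNA and suppress its expression. Blocking the kinases TBK1 and IKKε with MRT67307 for the first day gives four to five times more protein, so a blank lane would be hard to interpret.

But suppression could only mislead me if my answer depended on the amount. It may well weaken this band, yet it can't create a tagged protein of the right size. I could conclude that the construct makes full-length protein in these cells. I'll run the ordinary lipofection, without inhibitor.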